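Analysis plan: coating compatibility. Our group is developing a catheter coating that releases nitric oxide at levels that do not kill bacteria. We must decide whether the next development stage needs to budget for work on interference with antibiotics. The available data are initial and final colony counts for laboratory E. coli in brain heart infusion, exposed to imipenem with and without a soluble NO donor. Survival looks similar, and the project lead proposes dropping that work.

The decision will wait for a comparison of media. Imipenem killing appears to depend on proton motive force (PMF). NO inhibits terminal oxidases, but richly fed cells seem to sustain PMF by fermentation or alternative electron acceptors. The existing counts could therefore conceal substantial interference.

1. We will grow and treat exponential cultures in the original broth and in minimal salts with 0.4% glucose, holding doses, density and aeration equal. This is the primary comparison and precedes any dose increase. Stationary cultures are excluded because they may barely be killed.

2. Each medium will have untreated, donor, imipenem and combined arms. The uncoupler CCCP, at about 50 µM with and without imipenem, will provide the positive control.

3. A valid run requires strong killing by imipenem in both media and none by donor or CCCP alone. Bactericidal NO falls outside this plan, since it can act synergistically with the drug.

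4. For each independent culture, we will calculate S = final CFU / initial CFU and protection = log10(S combined / S imipenem). A value of 1 means tenfold greater survival.

5. After about 15 minutes of NO, we will measure fluorescence with 1 µM DiSC3(5), in buffer containing amino acids for broth cells or glucose for minimal cells. Increases indicate depolarization. We will judge their size against each medium's untreated and depolarized references, because a partial shift may give little protection.

6. Protection in either medium keeps the interference work in the budget. Greater protection and depolarization in glucose will be reported as medium-dependent tolerance. If only CCCP protects, we will examine dose, donor decay and detoxification before deciding. Killing despite strong, sustained depolarization will count against the mechanism.

Evidence for this explanation is thin, and the dye reports only the electrical part of PMF. Growth arrest or unequal NO exposure could contribute, so we will track both. Every conclusion will specify its medium.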